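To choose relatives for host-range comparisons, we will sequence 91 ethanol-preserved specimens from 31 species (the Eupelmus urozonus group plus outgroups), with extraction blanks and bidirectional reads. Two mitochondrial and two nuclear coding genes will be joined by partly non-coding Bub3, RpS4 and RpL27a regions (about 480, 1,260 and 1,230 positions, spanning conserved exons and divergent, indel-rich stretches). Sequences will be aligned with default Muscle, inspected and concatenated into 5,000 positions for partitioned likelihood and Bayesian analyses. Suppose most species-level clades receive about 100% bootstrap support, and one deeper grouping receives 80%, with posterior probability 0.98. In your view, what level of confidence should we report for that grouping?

A DNA molecule in ethanol changes little during storage and handling, and blanks and bidirectional reads guard against contamination and miscalled bases. Its vulnerable transfer comes afterwards, into the alignment. An intron base whose counterparts were deleted or replaced in distant species may be placed beside unrelated bases, and is thereafter treated as sharing their ancestry.

The three partly non-coding regions supply about 2,970 of the 5,000 positions, and probably much of the variation. Close relatives align easily, so species-level clades should be secure. At deeper levels, Muscle can force ambiguous stretches into matches that favour its own guide tree, and inspection cannot establish their homology. A few dozen misleading columns could materially shift an 80% bootstrap value, which is plausible here. Both analyses take those columns as correct, so the 0.98 posterior is not independent confirmation.

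The grouping should be reported as provisional, with 80% and 0.98 stated as conditional on the unfiltered alignment. Whether it survives requires a test: mask ambiguous blocks with Gblocks or a similar tool, try another aligner, and analyse the coding positions alone. If it persists, moderate support is justified. If it collapses or changes, it should be treated as unresolved, and host-range comparisons should include relatives from the competing placements.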